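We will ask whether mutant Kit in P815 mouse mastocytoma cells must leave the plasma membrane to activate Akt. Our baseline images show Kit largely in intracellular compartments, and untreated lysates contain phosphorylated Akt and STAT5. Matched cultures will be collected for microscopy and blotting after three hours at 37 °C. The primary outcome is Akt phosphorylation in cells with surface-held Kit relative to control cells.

Cultures will receive DMSO, 50 µM Pitstop 2, 1 µg/mL fresh filipin, or both drugs from time zero. The combination is the test condition. With Pitstop 2 alone, Kit appears to switch to raft-dependent entry and is degraded within about three hours, so lower Akt phosphorylation could not be attributed to location.

Receptor preservation will be assessed first. We will resolve mature Kit (about 160 kDa) from immature Kit (about 145 kDa) and calculate the following ratio.

Fraction preserved = (mature Kit / p85 in treated cells) ÷ (mature Kit / p85 in DMSO cells).

Retention requires a value near one together with plasma membrane staining. Support for rescue is only qualitative and reports conflict, so we must establish it in P815. If it fails, we will titrate filipin while monitoring membrane integrity and examine whether serum is sequestering the drugs.

Only then will phosphorylated Akt and STAT5 be divided by their respective totals, with filipin alone controlling for cholesterol disruption. We predict lower Akt phosphorylation and unchanged STAT5 phosphorylation, although neither outcome is established.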